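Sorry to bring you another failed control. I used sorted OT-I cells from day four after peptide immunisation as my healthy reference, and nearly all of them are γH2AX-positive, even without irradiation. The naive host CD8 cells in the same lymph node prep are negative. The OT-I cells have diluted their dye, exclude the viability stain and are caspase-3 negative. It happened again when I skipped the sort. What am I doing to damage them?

Probably nothing. Day-four OT-I cells divide extremely fast, and normal replication and repair signalling can make nearly all of them γH2AX-positive. Your negative host cells and unsorted repeat argue against handling damage.

1. This baseline isn't high in every system, so confirm by plotting γH2AX against DNA content, ideally after a 30-minute EdU pulse. Expect the strongest signal in S and G2/M.
2. Include a fluorescence-minus-one or isotype control gated on OT-I cells, because blasts have higher background.
3. Use naive OT-I cells, or memory cells after day 30, as your low reference, with an irradiated aliquot as the positive.

If your test cells are also dividing, keep the day-four control and compare intensity within each cell cycle phase, since poorly dividing cells can stain less despite carrying more lesions. Should you need evidence of actual breaks, add a neutral comet assay.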